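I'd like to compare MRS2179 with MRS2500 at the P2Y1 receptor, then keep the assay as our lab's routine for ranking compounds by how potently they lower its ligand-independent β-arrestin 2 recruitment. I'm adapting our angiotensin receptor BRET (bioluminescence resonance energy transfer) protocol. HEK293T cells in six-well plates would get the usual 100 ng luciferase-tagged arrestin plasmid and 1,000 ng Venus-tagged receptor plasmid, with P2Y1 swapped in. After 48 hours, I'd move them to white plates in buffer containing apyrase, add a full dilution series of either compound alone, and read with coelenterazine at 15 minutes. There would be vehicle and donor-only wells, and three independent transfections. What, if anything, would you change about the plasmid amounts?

An angiotensin receptor protocol is normally built to detect an agonist-driven rise in BRET. This assay must resolve a fall from baseline, so the question is whether a tenfold excess of receptor plasmid still serves that purpose.

Ligand-independent recruitment generally increases with receptor abundance, and keeping the donor scarce increases the fraction of tagged arrestin that can be engaged. Both favour the existing amounts. Reducing receptor would be expected to shrink the signal available to inhibit.

High acceptor expression also produces bystander BRET, which donor-only wells do not remove. However, a constant background shifts the top and bottom of a curve together without moving its midpoint. It would distort percentage inhibition of the total signal, but not potency fitted with a free lower plateau.

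Unlike angiotensin, the agonist for P2Y1 is released by the cells themselves, so ADP could mimic constitutive activity and compete with the compounds. Transfer into apyrase addresses this. Apyrase cleaves phosphoanhydride bonds, which neither of these bisphosphate compounds contains, so it should not itself consume them.

Abundant receptor could also deplete a potent ligand. Assuming 50,000 cells in 100 µL and 100,000 to one million accessible receptors per cell gives about 0.08 to 0.8 nM receptor. Depletion raises the midpoint by roughly half that concentration. This is negligible for MRS2179, with an affinity near 100 nM, and modest for MRS2500, near 1 nM. Neither that shift nor somewhat incomplete equilibration at 15 minutes should close a gap of about a hundredfold. Depletion could blur the ranking of future subnanomolar compounds, but that can be tested without changing the transfection.

Finally, expression will vary between transfections, but compounds compared on the same batch share it, and three independent transfections will show how reproducible the ranking is. The size of the P2Y1 response remains unmeasured, and the planned curves will establish it directly.

The amounts should therefore stay at 100 ng arrestin plasmid and 1,000 ng receptor plasmid, and the comparison should proceed as planned. If later compounds need to be separated at around 1 nM or below, confirm that their midpoints hold with half as many cells per well.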